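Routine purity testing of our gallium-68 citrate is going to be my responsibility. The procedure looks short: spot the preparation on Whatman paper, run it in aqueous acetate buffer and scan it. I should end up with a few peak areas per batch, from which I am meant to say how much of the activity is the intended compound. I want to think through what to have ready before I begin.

I should begin with two reference strips, one of generator eluate and one of product, handled just as my samples will be. Unbound gallium can separate into two spots on paper in this buffer, and the faster one lands with the citrate. With only a batch scan to look at, I would unknowingly credit it to the product. Other labs' results are mixed, so I need to see what our paper, our buffer and my spotting do.

The arithmetic is easy enough: 100 times the product counts, over all counts on the strip. It just depends on free gallium staying out of the product window.

I'll have iTLC-SG on hand, plus a solution of 1.36 g sodium acetate and 0.58 mL acetic acid in 100 mL water. That pairing leaves free gallium around Rf 0.1 and carries product to around 0.9, so I can split the scan halfway.

If my eluate reference puts nothing in the window, I'll follow the existing procedure. If it puts anything there, I'll change to iTLC-SG and redo both references before signing a result.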